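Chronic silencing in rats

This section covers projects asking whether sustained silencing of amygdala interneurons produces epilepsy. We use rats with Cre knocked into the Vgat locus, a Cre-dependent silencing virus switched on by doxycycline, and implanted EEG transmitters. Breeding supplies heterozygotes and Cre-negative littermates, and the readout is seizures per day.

1. Randomize identically operated carriers to silencing or control. Vgat knock-in mice can seize after surgery alone, so Cre-negative controls risk confusing genotype with silencing. That evidence is limited and may not extend to rats, so measure our background.

2. Include carriers with the silencer but no doxycycline, and carriers with a reporter plus doxycycline. These reveal vector and drug effects.

3. Allow two weeks of recovery, then record continuous video-EEG for at least a week before induction, longer if events are rare. Handling alone misses seizures.

4. Keep recording through induction and four weeks beyond. Analyze each week, because early effects can fade toward background.

5. Subtract the mean frequency change in control carriers from that in silenced carriers. This removes shared drift and works even when many rats already seize. Report noncarriers separately.

6. Check control stability and whether baseline rate predicts response, since both affect interpretation.

7. If rats seized before induction, claim at most that silencing aggravated epilepsy, because the condition was already present.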